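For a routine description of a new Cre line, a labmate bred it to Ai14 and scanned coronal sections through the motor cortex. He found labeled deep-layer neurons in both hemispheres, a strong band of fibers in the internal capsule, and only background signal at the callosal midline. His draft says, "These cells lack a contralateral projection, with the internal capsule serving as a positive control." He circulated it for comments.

Images like these arise when each axon carries a modest amount of fluorescent protein. Where many axons run together, their signals add up to a bright band. Where they are thin or travel apart, they can sink into the background. His scans could therefore look the same with or without a crossing pathway, and the internal capsule is no control for detecting one.

He needs brighter axons that come from one side only. I recommend unilateral injections of AAV2-CAG-Flex-ArchT-GFP, starting at 200 nL, with three to four weeks for expression. He should sample several cortical sites across animals and make some injections large, as negatives from small ones carry little weight. Once he has established that the green cell bodies are tdTomato-positive and restricted to the intended layer and hemisphere, green branches on the other side can be assigned to his population. He should look for them in serial sections of the opposite motor cortex, even if the midline again appears empty.

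Meanwhile, the draft should say that callosal axons were not detected and that a contralateral projection remains possible.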